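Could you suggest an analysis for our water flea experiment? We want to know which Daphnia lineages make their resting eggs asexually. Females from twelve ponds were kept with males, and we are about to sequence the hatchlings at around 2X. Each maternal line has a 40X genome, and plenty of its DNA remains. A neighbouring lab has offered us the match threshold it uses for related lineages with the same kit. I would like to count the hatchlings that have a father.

The usual approach treats mismatches beyond a borrowed threshold as paternal alleles, but some genotypes exceed that allowance against their own DNA, even with kit, depth and ploidy matched.

Run one to three new libraries from every maternal line at 2X beside the hatchlings. Score them against the 40X genomes at maternal homozygous sites, and plot by line. Share a threshold where lines agree, and fit a separate fifth-percentile cutoff for low scorers. Hatchlings resembling their maternal replicates show no evidence of foreign alleles. Whether Daphnia is affected is uncertain, so await these controls before counting fathers.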